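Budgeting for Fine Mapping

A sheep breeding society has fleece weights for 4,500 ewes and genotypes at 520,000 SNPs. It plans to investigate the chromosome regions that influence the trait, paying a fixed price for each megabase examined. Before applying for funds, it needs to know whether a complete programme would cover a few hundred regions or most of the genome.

The budget depends on P, the proportion of windows with effects. When markers so outnumber animals, a common-variance window mixture may include nearly every window, probably by fitting noise, while window-specific variances leave P near its initial value. Instead, estimate P with a common variance on about 50,000 evenly spaced SNPs, then fix it when ranking windows at full density. Budget for roughly P times the window count. Support comes only from limited simulations, so first confirm that widely separated starts agree and that you can recover a known P simulated on these genotypes.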